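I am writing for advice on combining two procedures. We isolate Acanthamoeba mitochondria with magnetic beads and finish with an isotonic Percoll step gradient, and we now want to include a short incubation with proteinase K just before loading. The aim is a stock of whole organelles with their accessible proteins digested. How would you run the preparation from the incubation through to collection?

The biggest change is where you collect. Untreated mitochondria kept cold gather at 25%/35%, but your bead-purified ones will form their main band at 35%/50% after brief proteinase K treatment. Both membranes still look intact under the electron microscope, so do not throw the band away for sitting low. Sampling the old position would miss it.

Make sure there is a 50% layer to receive it. Use 2 mL of that, overlaid with 2 mL of 35% and 4 mL of 25% Percoll, each at 0.28 M sucrose.

Remove inhibitors by washing and digest for 10 minutes at about 20 °C. Cool on ice, add PMSF to 0.5 mM, and dilute with two volumes of cold isotonic buffer carrying inhibitors and 1 mg/mL bovine serum albumin. Pellet for 6 minutes at 12,000 g, resuspend gently and load. Spin for an hour at about 42,000 g and 4 °C in a swinging-bucket rotor.

Identify the main band before your pipette enters the tube, and plan to draw about 2 mL from the deeper boundary.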